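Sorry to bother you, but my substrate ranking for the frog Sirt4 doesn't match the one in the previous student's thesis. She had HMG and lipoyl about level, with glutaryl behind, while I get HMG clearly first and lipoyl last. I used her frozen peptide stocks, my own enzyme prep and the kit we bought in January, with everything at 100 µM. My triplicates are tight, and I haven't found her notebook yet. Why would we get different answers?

My first suspect is the old lipoyl stock, since lipoyl groups can oxidize and polymerize during storage. Check all three stocks by LC-MS and confirm their concentrations, or compare with fresh lipoyl peptide. Tight triplicates won't reveal a bad stock.

Next is the assay. HMG peptide can stimulate Sirt4 to hydrolyze NAD+ without deacylation, so if your kit reads nicotinamide or NAD+ and she measured peptide product, your HMG rate may be inflated. That alone wouldn't put lipoyl below glutaryl. She may also have used a different reductant, and DTT or TCEP can reduce the lipoyl ring. Her thesis methods should tell you, and also whether she ranked by kcat/KM, which needn't match rates at 100 µM.

I'd run old and fresh peptide at 10 and 100 µM in her buffer and yours, measuring product by HPLC alongside the kit. If fresh lipoyl catches up, replace the stock. If the ranking follows the conditions or readout, that's your difference, and I'd rank by HPLC product. Otherwise, compare your enzyme's construct, tag and purity with hers.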